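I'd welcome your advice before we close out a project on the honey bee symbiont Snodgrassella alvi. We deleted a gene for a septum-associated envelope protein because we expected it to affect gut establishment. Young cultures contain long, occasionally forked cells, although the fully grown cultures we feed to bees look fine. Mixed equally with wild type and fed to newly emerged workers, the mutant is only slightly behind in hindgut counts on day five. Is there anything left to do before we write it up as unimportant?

Your mutant is forked in young cultures and normal in the ones you feed. The bees therefore received it when its defect was least apparent. Cells may get through the harshest part of the journey before dividing again, so five days in the host does not guarantee a fair test. The small deficit could be many times larger with growing cells. Support for this is slim and comes from mice, so here is how to find out in bees.

1. Quantify what you saw. Score length, width, and branching for both strains during exponential growth and at the plateau, in the medium used to prepare the feed. Steady gene expression would not rule out a difference.

2. Set up the decisive comparison. Give some bees a mixture of exponential mutant and exponential wild type, and others a mixture of the two stationary cultures. Use several cages per treatment. Pick harvest times from separate growth curves in case the mutant is slow, and confirm that the long cells are still present in the exponential feed.

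3. Deliver the same viable dose, with identical washes and time in syrup. Work out the dose by plating, as filaments can yield fewer colonies per unit of turbidity. Plate each finished feed too.

4. On day five, divide each bee's mutant/wild-type ratio by the ratio in its feed. Compare the logs of these competitive indices between treatments, allowing for cage. Dividing one geometric mean by the other gives the size of the phase effect.

5. Put the same mixtures into broth to see whether the cost also arises outside bees. In a mammal I would also test brief bile exposure in each phase. Bees lack bile, so a mild detergent can serve as a rough fragility test.

If the treatments diverge, write that the colonization defect depends on inoculum growth phase. If both indices stay close to one, you can report a small contribution in workers at day five.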